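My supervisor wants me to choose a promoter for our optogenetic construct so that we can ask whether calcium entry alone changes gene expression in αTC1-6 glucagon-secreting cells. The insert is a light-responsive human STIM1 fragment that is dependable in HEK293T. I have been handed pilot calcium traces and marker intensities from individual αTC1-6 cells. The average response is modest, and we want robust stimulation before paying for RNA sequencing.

Most people would reach for the strongest promoter, expecting at worst a plateau. However, a STIM1 fragment working through endogenous Orai can deliver less calcium when there is more of it, and dependable HEK293T responses do not rule that out. I could end up sequencing barely stimulated cells and concluding that calcium does nothing.

I know of this reversal only in one β-cell line, so the pilot has to guide me. Keeping weakly marked cells and nonresponders, I will calculate (F − F0)/F0 around 100 seconds, using the pre-light signal as F0. I will inspect its relationship with marker intensity and test for correlation in either direction. I will also see whether F0 rises with intensity, which would deflate the responses.

A downward trend would argue for a weaker promoter or for adding human Orai1 to the transcript. The latter suits pooled RNA, because it should make cells respond similarly across expression levels. Before sequencing, I will verify recovery in bright cells and look for nuclear NFAT in dark-fixed cells, since leak would compromise my unlit control.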